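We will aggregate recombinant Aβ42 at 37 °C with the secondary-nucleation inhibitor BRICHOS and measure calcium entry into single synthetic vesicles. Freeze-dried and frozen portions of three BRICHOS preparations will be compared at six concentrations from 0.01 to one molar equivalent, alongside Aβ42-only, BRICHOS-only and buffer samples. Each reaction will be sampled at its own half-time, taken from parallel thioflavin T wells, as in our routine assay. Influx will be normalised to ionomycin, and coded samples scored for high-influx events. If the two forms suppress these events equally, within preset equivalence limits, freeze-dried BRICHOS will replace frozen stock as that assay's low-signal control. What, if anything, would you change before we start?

The first thing I wonder about is sampling each reaction at its own half-time. BRICHOS delays aggregation, so matching reaction progress might seem to cancel the effect being measured. At the half-time, however, the reactions have similar amounts of monomer and fibril, while BRICHOS still covers the fibril sites that generate oligomers. I therefore expect fewer membrane-disrupting species, and a damaged preparation should let more form. A fixed clock time would mix that effect with differences in reaction stage.

Saturation could also produce false equivalence, since excess inhibitor can hide partial loss of activity. Six concentrations spanning a hundredfold range should include partial suppression, where such a loss would show. Splitting three preparations between the two treatments keeps batch differences from masquerading as a storage effect, and preset limits prevent noisy data from passing merely because no difference is significant.

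Freeze-drying might create BRICHOS aggregates or leave buffer changes that disturb membranes, but the BRICHOS-only samples should reveal that. The Aβ42-only and buffer samples establish the signal window, ionomycin accounts for differences in vesicle response, and coding protects the scoring. Thioflavin T stays in parallel wells, so it cannot interfere with the calcium measurement, and transferring the timing from those wells is already routine.

Equal influx would not prove that the two forms have identical structures or act by an identical mechanism. But the proposed use is only as the low-signal control in this same assay, under this same sampling rule. The comparison directly measures the property needed for that job, so structural work or a separate oligomer assay would be unlikely to alter the decision.

I would change nothing and start as planned. If the forms meet your equivalence limits, with the frozen stock showing its usual suppression against Aβ42 alone, I would adopt the freeze-dried material. I cannot know beforehand that it will pass, but I am confident that this design can support the replacement.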